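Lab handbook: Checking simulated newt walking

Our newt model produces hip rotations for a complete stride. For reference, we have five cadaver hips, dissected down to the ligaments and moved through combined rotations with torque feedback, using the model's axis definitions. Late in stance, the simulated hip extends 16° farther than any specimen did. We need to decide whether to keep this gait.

Keep it provisionally. Ordinary walking can exceed ligament-only measurements by roughly 20°, and cadavers can differ by twice that. Evidence for these sizes is thin, so they are no universal tolerance.

1. Tabulate each hip's endpoints with the other two rotations, because equal excursions can conceal shifted ranges.
2. Inspect sampling and stopping torque near maximum extension, because cautious handling underestimates limits. Try higher torques where possible, discarding trials with loosening or tearing.
3. Find the smallest arccos((trace(AᵀB) − 1)/2) between the disputed rotation matrix A and sampled matrices B. This avoids Euler-angle distortion.
4. Measure how far each cadaver exceeds the other four. A comparable excess cannot alone exclude the gait. This check misses undersampling common to all five.
5. Compare the whole stride with living newts, ideally using biplanar X-ray video, because this best shows which poses they use.
6. Report simulations with measured and widened limits, since the boundary is uncertain.

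Reject poses that require bone interpenetration or disarticulation, or lie far beyond plausible variation. Otherwise, report the excess and state that confirmation requires living kinematics.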